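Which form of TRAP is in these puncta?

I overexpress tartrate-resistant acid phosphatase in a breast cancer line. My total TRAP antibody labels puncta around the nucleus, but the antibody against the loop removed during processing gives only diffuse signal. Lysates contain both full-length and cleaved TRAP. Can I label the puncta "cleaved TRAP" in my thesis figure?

Total-positive, loop-negative vesicles also occur in cells with no detectable cleaved TRAP, so yours may hold precursor whose loop is hidden. Masking is an inference, but your lysate blot cannot exclude it. Find parental or mock-transfected cells showing only precursor on a reducing blot, then stain and image them exactly like yours. If the mismatch persists, or you have no such cells, label the puncta "TRAP without an accessible loop epitope" and leave the isoform open. If it appears only alongside cleavage, confirm your label by blotting isolated vesicles.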